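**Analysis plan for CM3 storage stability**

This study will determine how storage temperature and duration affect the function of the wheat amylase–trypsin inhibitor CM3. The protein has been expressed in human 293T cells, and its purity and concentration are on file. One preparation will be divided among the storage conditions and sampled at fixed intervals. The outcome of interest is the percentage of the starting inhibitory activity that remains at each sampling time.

**Endpoint.** The primary endpoint will be α-glucosidase inhibition, the activity best supported for this subunit and host. A percentage remaining requires a starting value above zero, which α-amylase and trypsin may not supply. Both activities can be absent from newly made recombinant inhibitors, including human-cell CM3 and Pichia-derived 0.19, CM1 and CM3.

**Qualification.** Because the endpoint has little published support, storage will begin only after fresh CM3 shows concentration-dependent inhibition. Acarbose must test positive and a mock purification negative. This pilot will fix the dose range. If CM3 is inactive, we will test another source of α-glucosidase before inferring damage.

**Measurement.** The following conditions are provisional until qualified.

1. Tris, imidazole, glycerol and sugar lyoprotectants will be removed or equalised between samples and controls.
2. Yeast α-glucosidase will be prepared in 100 mM phosphate, pH 6.8, at approximately 0.1 U/mL, adjusted to maintain linearity.
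3. Each well will receive 50 µL of enzyme and 50 µL of diluted CM3, followed by 10–15 minutes at 37 °C.
4. We will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and monitor 405 nm for 20 minutes. Substrate will remain near or below Km so that competitive inhibition stays visible.

**Calculation.** Slopes will be corrected with no-enzyme blanks. Inhibition, I, will equal 1 − (CM3 slope / matched-buffer slope), and IC50 will be the concentration at which I equals 0.5. Retained activity will be 100 × IC50(fresh) / IC50(stored). For curves that fall short of 0.5, we will use 100 × I(stored) / I(fresh) at a common dose within the approximately proportional region.

**Interpretation.** Conclusions will apply only to this protein, host and enzyme source. Folding will be evaluated separately by circular dichroism, and no inference will be drawn about IgE binding or innate immune activity.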